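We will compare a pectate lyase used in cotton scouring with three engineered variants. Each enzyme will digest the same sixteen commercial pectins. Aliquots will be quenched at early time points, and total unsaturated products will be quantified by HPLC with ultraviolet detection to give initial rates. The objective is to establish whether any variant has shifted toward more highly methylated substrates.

Substrate characterization will precede any comparison. Commercial pectins differ in chain length, which can predict activity more strongly than methylation, so a variant favoring short chains could be misclassified. We will measure number-average molecular weight (Mn) by size-exclusion chromatography and assay degree of methylation (DM), acetylation and galacturonic acid.

The primary model will regress rate on these four standardized predictors plus the square of standardized DM. Each enzyme will be fitted separately, since sensitivity to size cannot be assumed. The pectin will be the unit of analysis, with repeat injections averaged. We will remove each pectin in turn to assess stability. If DM and Mn are strongly correlated, conclusions will be restricted to size-matched products.

The confirmatory analysis will address concentration. Because methylation often influences Km much more than Vmax, one loading can hide or invert a preference. Three pectins of comparably high Mn, near 0, 55 and 80% DM, will be tested at 0.01–2 mg/mL. Michaelis–Menten fits will supply Km and Vmax/Km, with only the latter reported where saturation is not approached.

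A shift will be declared only if the difference from the parent remains after size adjustment and is supported by the kinetics.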